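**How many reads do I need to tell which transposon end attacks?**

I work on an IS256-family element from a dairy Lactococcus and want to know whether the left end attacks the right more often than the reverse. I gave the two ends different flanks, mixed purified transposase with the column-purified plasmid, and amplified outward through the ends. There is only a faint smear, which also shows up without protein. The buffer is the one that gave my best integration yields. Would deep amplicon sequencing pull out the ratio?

**Best answer:** More reads will not help if the reaction made no junctions, and a smear that appears without protein is probably background. Try linearizing your donor before the transposase goes in.

Purified plasmid is largely supercoiled. That can suit the integration step of a copy-out/paste-in enzyme while keeping the earlier Figure-eight step below detection, so good integration conditions are a poor guide here. This has thin support beyond a single enzyme, so keep an equal amount of supercoiled plasmid as a comparison.

Choose a unique backbone site away from both flanks, digest, purify, and then add submicromolar protein. Carry along your no-protein tube and a linear donor with only one end. Digest the supercoiled sample after quenching to even out amplification. Look for a protein-dependent band equal to both primer-to-end distances plus several base pairs, and screen a few dozen clones to confirm real junctions.

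Then sequence deeply, counting only reads with both ends and an assignable spacer. A spacer from the left flank means that the right end attacked the left, and vice versa.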